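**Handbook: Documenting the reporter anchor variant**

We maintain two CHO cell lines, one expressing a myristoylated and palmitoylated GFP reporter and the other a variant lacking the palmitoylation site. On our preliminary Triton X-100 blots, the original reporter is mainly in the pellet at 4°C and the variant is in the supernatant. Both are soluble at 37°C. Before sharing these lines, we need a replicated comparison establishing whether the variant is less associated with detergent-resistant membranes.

The variant is already soluble at 4°C, where the original reporter pellets. An intermediate temperature is needed when both lines pellet in the cold and dissolve in the warm, because those extremes can hide unequal strengths of association. Here the cold extraction separates the lines, so use the standard two temperatures.

1. Grow at least three independent cultures of each line, plus cytosolic GFP controls. Separate cultures capture biological variation.
2. Wash the cells and suspend them at 10⁷/mL in 150 µL of PBS containing 1% Triton X-100, brought beforehand to 4°C or 37°C. Matching cell density keeps the proportion of detergent to membrane constant.
3. Leave them at that temperature for 10 minutes. Handle the cold tubes together, since accidental warming could imitate a loss of association.
4. Pellet at 1,000 × g for 5 minutes, save the supernatant, and resuspend the pellet in 150 µL of the same buffer. Equal volumes make the bands comparable.
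5. Spin the supernatant at 17,000 × g for 10 minutes at its extraction temperature to remove leftover particles.
6. Mix each fraction with 50 µL of 4× sample buffer and denature at 95°C for 5 minutes. Load 35 µL so that every lane represents the same share.
7. Inspect the controls. Cytosolic GFP in a pellet suggests poor lysis or carryover, while reporter remaining insoluble at 37°C suggests aggregation or cytoskeletal binding.
8. Subtract background and compare the 4°C pellet/soluble ratios by Welch's t-test, which allows unequal variances.
9. Image both lines, because a variant that never reaches the membrane would also be soluble.

If the difference replicates, record that the variant has reduced association with detergent-resistant membranes. Use that wording, since extraction does not directly observe rafts in living cells.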